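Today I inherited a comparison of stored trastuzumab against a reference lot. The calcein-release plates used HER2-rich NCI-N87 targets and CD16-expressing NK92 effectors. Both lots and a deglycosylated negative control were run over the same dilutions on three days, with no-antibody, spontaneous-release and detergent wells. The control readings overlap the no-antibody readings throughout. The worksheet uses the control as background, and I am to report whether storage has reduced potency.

Before using the worksheet, I should think about that background. A deglycosylated antibody becomes a problem with primary CD56+ cells, which are sensitive enough to kill substantially at high doses of it. Subtracting its signal then removes real activity.

These plates used NK92 cells, with which deglycosylated trastuzumab is expected to be inactive. It also matches the no-antibody wells at every dose in this very assay. There is no extra killing to subtract by mistake, so I'll use the worksheet as written.

1. I'll check that replicates agree and that spontaneous and detergent release meet our usual acceptance limits on each plate.
2. I'll turn fluorescence into specific lysis using 100 × (sample − spontaneous release)/(maximum − spontaneous release), with the detergent wells supplying the maximum.
3. I'll subtract each plate's negative-control lysis from both lots. This removes the natural killing by the cell line.
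4. I'll fit four-parameter logistic curves against log concentration and make sure that both plateaus are covered. If the stored lot doesn't level off, I'll give its lysis at the highest dose and the concentration shift at equal lysis, since its EC50 would be approximate.
5. I'll compare slopes and maximum lysis. Provided the curves have similar shapes, relative potency is 100 × reference EC50/stored-lot EC50, calculated within each run.
6. I'll average the log potency ratios over the three days, calculate a confidence interval and convert back to a percentage.

The report will give relative potency, its interval and the ratio of maximum lysis, judged against our existing specification. An interval lying wholly below 100% would indicate a loss, while a wide one spanning the acceptance limit would call for more runs. I'll name the effector line and the concentration range in the methods, as always. The controls already on these plates are enough for the question, so I can start fitting this afternoon.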